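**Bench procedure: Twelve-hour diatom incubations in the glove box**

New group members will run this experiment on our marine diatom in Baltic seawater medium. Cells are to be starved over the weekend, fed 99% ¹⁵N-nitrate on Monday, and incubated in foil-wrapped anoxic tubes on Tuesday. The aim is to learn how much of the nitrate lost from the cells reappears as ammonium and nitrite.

1. Rinse with nitrate-free, salinity-matched NaCl solution to remove external tracer.
2. Freeze three time-zero pellets at -20°C. These matter most, because reloaded stores can be just half labeled.
3. Measure their ¹⁵N-nitrate (cadmium/sulfamic acid) and total nitrate (NOx analyzer). The ratio gives this loading's labeled fraction, f.
4. Follow stores and products in triplicate, confirming no refilling, since f must stay constant.
5. Divide each product's ¹⁵N by f, because label alone undercounts conversion. Report the corrected sum against stored nitrate lost.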